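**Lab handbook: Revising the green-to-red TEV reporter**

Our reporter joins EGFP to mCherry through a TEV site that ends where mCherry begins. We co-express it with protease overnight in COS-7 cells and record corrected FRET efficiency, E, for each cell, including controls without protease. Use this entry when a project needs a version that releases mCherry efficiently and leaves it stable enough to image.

Most people would first put methionine after the cut, since TEV tolerates it in vitro. Beside a folded domain, however, overnight cleavage can already be poor, and methionine can almost eliminate it.

1. Calculate E(with protease)/E(without protease), because this approximates the uncut fraction.
2. Keep glycine and add about ten residues of charged spacer before mCherry, because this can both improve cutting and preserve the product.
3. Compare versions at one subsaturating protease dose, because benefits depend on context. Look for FRET near zero and a calibrated donor-to-acceptor ratio near one.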